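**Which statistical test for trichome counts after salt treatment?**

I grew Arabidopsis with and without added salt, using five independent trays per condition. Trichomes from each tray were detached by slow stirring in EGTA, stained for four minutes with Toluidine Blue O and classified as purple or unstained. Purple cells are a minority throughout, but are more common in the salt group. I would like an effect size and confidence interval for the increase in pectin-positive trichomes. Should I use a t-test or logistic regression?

**Best answer:** Restain for about an hour before fitting anything. Four minutes misses most positives among gently stirred trichomes. Such brief staining suits bead-vortexed cells, probably because damage opens their walls to dye. If salt merely makes walls more fragile or permeable, either test could report an effect unrelated to pectin content.

Mix equal volumes of washed suspension and 0.02% (w/v) dye, and keep the tubes dark. The exact time required is not established, so examine both conditions at 5, 30, 60 and 120 minutes. Pick one incubation of at least an hour at which neither is still gaining positives. Then recount every tray, keeping faint and clear cells as separate categories.

Analyze those new counts by logistic regression with a random intercept for tray, and report the treatment odds ratio with its interval. If nearly everything now stains, simply report the tray proportions, since the original gap probably reflected staining speed. If one group stays pale, try Ruthenium Red. Weakness with both dyes justifies a chemical assay before you claim a pectin difference.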